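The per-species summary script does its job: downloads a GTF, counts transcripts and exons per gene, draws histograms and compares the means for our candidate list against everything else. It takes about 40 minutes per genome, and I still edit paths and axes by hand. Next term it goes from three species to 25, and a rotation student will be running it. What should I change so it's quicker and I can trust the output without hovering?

I'd split it into a step that turns each GTF into a small, saved per-gene table and a step that does the statistics and plots, so changing a figure never means parsing again. Drive both from a sample sheet listing species, assembly, pinned annotation release, URL and candidate file. Snakemake suits this well because it runs species in parallel and redoes only what changed, though a loop that skips finished files will also do.

Profile one genome first, since counting should take a minute or two at most. The usual culprit is filtering the whole table once per gene. Read it with data.table or polars and use grouped counts instead. If downloading dominates, cache the compressed files, and if you're building a gffutils database, skip that.

For trust, make it stop with a clear message on a corrupt download, missing gene or transcript IDs, or fewer than about 90% of candidates matching. Have it list unmatched IDs, which often differ only by a version suffix. Decide once which biotypes count and whether exons means unique exons or those of one representative transcript. Then write a QC row per species with gene count, candidates matched, median and maximum transcripts per gene, and the fraction with just one transcript.

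Flag unfiltered transcript counts that stop abruptly at a low or round number, since some automated annotations appear capped (ten in Ensembl 112 Atlantic salmon). For flagged species, label that bin "this many or more", report each group's fraction there, and exclude those genes from both transcript means, which then describe only genes below the ceiling. Check that a rank test agrees with and without them.

Set shared axes from the combined tables, plot proportions, and use a labelled overflow bin so long tails stay visible. Compare candidates with background within each species, because isoform counts depend heavily on annotation depth. I'd also add medians and a comparison against length-matched genes, since a few huge genes can drive a mean.

Before handing over, lock the package versions, add a tiny hand-counted test GTF including a gene with a dozen transcripts, and reproduce your three existing results. Then have the student add a fourth species using only the README, and fix wherever they get stuck.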